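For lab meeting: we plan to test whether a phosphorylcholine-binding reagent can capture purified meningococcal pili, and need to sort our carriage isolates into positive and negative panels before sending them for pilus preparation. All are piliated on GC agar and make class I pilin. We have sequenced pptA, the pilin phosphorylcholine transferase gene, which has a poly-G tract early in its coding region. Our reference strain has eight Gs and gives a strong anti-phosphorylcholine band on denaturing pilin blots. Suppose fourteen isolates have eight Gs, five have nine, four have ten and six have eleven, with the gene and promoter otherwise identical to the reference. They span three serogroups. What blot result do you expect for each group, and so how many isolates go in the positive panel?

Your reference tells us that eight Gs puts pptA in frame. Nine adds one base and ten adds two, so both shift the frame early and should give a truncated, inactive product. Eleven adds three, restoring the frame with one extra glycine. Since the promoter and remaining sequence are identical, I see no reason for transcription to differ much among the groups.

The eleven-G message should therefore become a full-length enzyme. Whether that enzyme transfers phosphorylcholine is a separate question. Your strong reference band vouches for one tract length. Matching sequence elsewhere cannot vouch for another, because the insertion is precisely the part that has not been tested. Even a small residue can matter where spacing is important, and we have no structural information about this position.

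Deduction therefore leaves those six unresolved. What the little experimental testing so far indicates, and could not be worked out by counting codons, is that eleven Gs generally gives no detectable modification. Why one glycine should have that effect is not established. A denaturing blot of cell lysates would settle it for your isolates before any pili are prepared.

The other groups are simpler. All make class I pilin, so the eight-G isolates should have both a working enzyme and its substrate, whatever their serogroup.

I expect the fourteen eight-G isolates to be positive, the nine-G and ten-G groups to be negative, and the eleven-G group most likely to be negative as well. Send fourteen as the positive panel and the nine frameshifted isolates as the negative panel, holding the remaining six for that blot. I am confident in those panels, allowing for an occasional switched culture.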